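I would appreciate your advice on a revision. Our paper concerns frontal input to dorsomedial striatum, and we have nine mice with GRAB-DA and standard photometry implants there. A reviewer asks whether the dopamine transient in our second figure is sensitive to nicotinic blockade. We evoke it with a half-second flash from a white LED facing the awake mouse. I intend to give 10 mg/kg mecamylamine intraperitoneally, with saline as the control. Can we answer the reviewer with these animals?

Yes, those animals and that route will do. Injected mecamylamine becomes unreliable when the dopamine is evoked by optogenetically driving cortical terminals. Such responses can persist through a systemic dose and need to be tested with drug infused under the fiber. Your LED acts through the eyes, and visually evoked dopamine in this region does respond to systemic treatment.

I would run the experiment as follows.

1. Assign every mouse one drug session and one saline session, a few days apart. Start about half of them with the drug.
2. Make up the mecamylamine fresh in sterile saline, and match the injection volumes between treatments.
3. Begin each session with a block of flashes, using the brightness, spacing and room lighting from your figure.
4. Give the injection, wait the same interval in every session, and present the block again. Note any drooping eyelids or reduced activity, because peripheral effects could alter how the mouse sees the flash. Those effects are also a reason to stay at your planned dose.
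5. Align the traces to flash onset and measure peaks in the window used in the paper. If you report z-scores, derive a single mean and standard deviation from the two blocks combined.
6. Work out percent remaining as 100 × peak after injection / peak before injection.
7. Make a paired comparison of drug and saline, with the mouse as the unit. The saline value captures habituation, bleaching and the disturbance of being injected.

A loss of around half or somewhat more is a reasonable expectation, although your stimulus may give a different figure. If the drug reduces the peak beyond saline, you can tell the reviewer that the transient is sensitive to systemic nicotinic blockade. Add a sentence explaining that the drug acts throughout the body, so the experiment does not identify where the relevant receptors lie.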